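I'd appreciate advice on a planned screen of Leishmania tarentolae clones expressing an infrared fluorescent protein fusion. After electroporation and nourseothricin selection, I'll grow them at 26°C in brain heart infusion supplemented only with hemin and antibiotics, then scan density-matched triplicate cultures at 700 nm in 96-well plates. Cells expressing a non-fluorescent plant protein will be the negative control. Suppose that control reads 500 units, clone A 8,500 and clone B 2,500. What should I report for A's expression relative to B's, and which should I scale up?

The control reading of 500 units represents everything that contributes signal without the reporter, including medium, cells and plate. Because the cultures are density-matched, it can be subtracted from both clones. That leaves 8,000 units for A and 2,000 for B, a ratio of 4. Dividing the raw readings would give 3.4 and understate the difference.

The medium deserves a moment's thought, since this type of reporter fluoresces only after binding biliverdin, and you are adding none. If the cells had no access to the chromophore, expressed protein would stay dark and both clones would read near 500. Instead, they read 17 and 5 times the control, so chromophore is clearly reaching the protein. The hemin is the likely source, as biliverdin is a product of heme oxidation.

Could the supply be only partial? Both clones are the same host in the same medium at the same density, so they should have similar access to it. If a similar fraction of the protein is loaded in each, that fraction cancels in the ratio. If chromophore began to run short, the clone making more protein would be affected first, which would shrink A's apparent lead. Neither case would make B the better producer, so there is no need to add biliverdin or repeat the screen to choose between them.

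Report that A shows about fourfold higher expression than B, measured as background-corrected 700 nm fluorescence at matched cell density (8,000 versus 2,000 units), with the variation among your triplicates. Scale up clone A in the same hemin-supplemented medium.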